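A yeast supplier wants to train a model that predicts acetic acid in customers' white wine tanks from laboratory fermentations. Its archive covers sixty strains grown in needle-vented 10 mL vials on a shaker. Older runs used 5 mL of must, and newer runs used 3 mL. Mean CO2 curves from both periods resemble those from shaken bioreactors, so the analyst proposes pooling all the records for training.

**1. What could go wrong with pooling?**

The model could mistake fill effects for strain effects. Relative to unshaken vials, agitation tends to reduce acetic acid at 5 mL, yet at 3 mL it takes acetic acid and acetaldehyde far past winemaking concentrations. Similar CO2 curves conceal this. Split the records by fill and compare them with typical wine values, 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde.

**2. Which training data would be better?**

Collect new measurements from unshaken 5 mL cultures fermented to below 1.5 g/L sugar. This format has the best repeatability among those examined. Merely adjusting for volume would leave the extra replicate noise that shaking creates.

**3. What needs checking before that investment?**

The advantage is not consistent across laboratories. Test each format locally with four strains replicated six times. Average the within-strain coefficients of variation (100 × standard deviation / mean) for each trait, sum them separately for kinetics and metabolites, and favour the lowest sums. The eventual predictions still need validation in tanks.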